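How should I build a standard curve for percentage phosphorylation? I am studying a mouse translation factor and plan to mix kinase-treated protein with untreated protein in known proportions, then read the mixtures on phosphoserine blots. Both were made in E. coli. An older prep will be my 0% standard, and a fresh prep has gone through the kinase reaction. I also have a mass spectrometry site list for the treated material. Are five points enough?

Protein purified from E. coli can already carry phosphate on serine, threonine and tyrosine, even when it is a eukaryotic protein with no kinase domain. Antibodies and mass spectrometers can both pick this up, so your 0% standard may not be zero. Extra points would not fix that.

Start again with a single prep, because batches may differ in their background. Split it, treat one portion, and blot and map both, allowing modification of all three residues. Calculate unsaturated phospho-signal per amount of factor, then subtract the value for a matched no-kinase reaction. Attribute a reproducible difference to your enzyme only if it needs ATP and active kinase. Likewise, keep only sites that are gained or strengthened.

Do not assume phosphatase will manufacture a zero. Even extra lambda phosphatase can leave signal, so measure what remains.

Evidence on how widespread this is remains thin, and your untreated portion may be clean. If it is positive, your mixtures measure signal above a baseline. Either way, absolute percentages require an independent measurement of the fraction phosphorylated.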